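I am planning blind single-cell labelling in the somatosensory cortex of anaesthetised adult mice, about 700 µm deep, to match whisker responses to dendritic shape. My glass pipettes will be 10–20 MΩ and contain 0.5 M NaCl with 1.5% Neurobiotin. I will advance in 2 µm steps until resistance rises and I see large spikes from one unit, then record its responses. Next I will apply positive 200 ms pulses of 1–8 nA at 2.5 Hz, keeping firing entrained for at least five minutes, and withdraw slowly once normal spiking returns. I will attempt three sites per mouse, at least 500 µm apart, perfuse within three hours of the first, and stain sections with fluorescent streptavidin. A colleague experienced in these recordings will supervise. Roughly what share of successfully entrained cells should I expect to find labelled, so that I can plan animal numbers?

Entrainment is the best sign you can get during the experiment that tracer is entering the recorded cell. It shows that the tip is close enough for nanoampere currents to act across the membrane, so counting only entrained cells already removes most failures of this technique. Neurobiotin is positively charged, your pulses have the right polarity to eject it, and five minutes is normally enough to fill a soma and dendrites.

The sodium in your pipette will carry much of the current, and 0.5 M saline is hypertonic. However, very little fluid leaves such a fine tip without pressure, and this is a conventional solution for juxtacellular filling. It also avoids the depolarisation that leaking potassium would cause. Injury from the pulses is a more realistic loss, but the return of normal spiking and a slow withdrawal both favour survival. Three hours allows dendritic spread while being too short for much tracer to disappear.

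Could you find a cell and assign it wrongly? Streptavidin also binds endogenous biotin, but that background does not resemble a filled dendritic tree. Sites 500 µm apart should be distinguishable at 700 µm depth, provided you map each penetration. Occasionally a neighbour will fill as well, and you will have to discard that site. Other cells will die after withdrawal, stain faintly or lose branches during sectioning. These are ordinary losses, and with experienced supervision I see no reason to expect more than usual or to alter your protocol.

I would expect roughly 80% of successfully entrained cells to be labelled, with 60% to 90% plausible. That is a planning judgement, and the share complete enough for reconstruction will be lower, perhaps 60% of those entrained. Three attempts will not always give three entrained cells, so if you average two, you will get about 1.2 usable neurons per mouse, or thirty from 25 mice. Go ahead on that basis, and revise the animal numbers after the first five mice, when you know your own entrainment and recovery rates.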